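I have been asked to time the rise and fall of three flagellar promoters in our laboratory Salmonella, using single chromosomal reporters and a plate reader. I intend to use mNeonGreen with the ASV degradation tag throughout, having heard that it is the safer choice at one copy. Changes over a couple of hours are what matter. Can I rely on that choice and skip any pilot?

Yes, it is the right starting point. In a Salmonella strain where the plasmid-friendly AAV and LVA tags leave single copies undetectable, mNeonGreen-ASV stays visible and halves within about an hour of translation stopping.

That does not establish that my flagellar promoters will be bright enough, and other labs' outcomes vary. I need to compare untagged, ASV and AAV versions at my locus with nonfluorescent cells, then stop translation and track tagged signal divided by untagged. I will build the ASV strains now and run that pilot before the time courses.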